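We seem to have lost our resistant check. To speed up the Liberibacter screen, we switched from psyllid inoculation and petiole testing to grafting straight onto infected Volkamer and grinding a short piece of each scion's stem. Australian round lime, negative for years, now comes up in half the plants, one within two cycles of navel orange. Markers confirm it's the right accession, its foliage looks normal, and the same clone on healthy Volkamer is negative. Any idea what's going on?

Your check is probably still resistant. On infected stocks, resistant scions can have positive stems right to the tip, occasionally at susceptible levels, probably from imported bacteria, dead or alive. Less likely, the pieces include stock tissue or sap, or continuous graft pressure is overcoming resistance that holds against psyllids.

1. Retest the positives and navels, keeping leaf midribs and stem separate and cutting from the top down with fresh blades. Positive stems with negative leaves point to supply from the stock, while entirely clean resamples suggest carryover.
2. If stems remain positive, graft tip budwood onto healthy sweet orange and test the recipients' leaves at 12 and 24 months. Transmission shows live bacteria.
3. Then cut back to 5 cm above the union and test new leaves after 30 days. Regrowth draws bacteria upward, so navels should be positive and a resistant check negative.

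Meanwhile, score the screen on petioles or midribs well above the graft, and retest any lines rejected on stem results.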